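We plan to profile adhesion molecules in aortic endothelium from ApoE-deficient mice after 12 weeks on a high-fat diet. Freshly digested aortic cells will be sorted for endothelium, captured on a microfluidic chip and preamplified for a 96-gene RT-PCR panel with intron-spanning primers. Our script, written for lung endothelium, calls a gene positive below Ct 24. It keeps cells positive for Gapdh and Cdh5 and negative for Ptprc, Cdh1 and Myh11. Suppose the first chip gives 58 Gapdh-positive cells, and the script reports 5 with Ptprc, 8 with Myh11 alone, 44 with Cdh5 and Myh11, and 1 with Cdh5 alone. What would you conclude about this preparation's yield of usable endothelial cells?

Your script keeps one cell out of 58, yet 45 of the 53 without Ptprc express Cdh5. Almost the entire loss comes from Myh11, so the question is what a positive call means in this tissue.

Digestion frees endothelium, but it also damages the thick smooth muscle layer of the aorta, releasing RNA and cytoplasmic fragments. These can cling to cells through sorting or travel in the loading fluid. Preamplification then makes a few stray molecules detectable, and Ct 24 is typically a permissive threshold afterwards. Lung contains proportionally much less smooth muscle, so the same rule could work there and fail here.

Genomic DNA is an unlikely source with intron-spanning primers, but those primers amplify stray spliced RNA perfectly well. A universal primer artefact is also a weak explanation if the same assay behaved in lung.

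Capture sites can hold two cells, and the eight with Myh11 alone suggest that some muscle survived the sort. Still, intact doublets in 44 of 45 endothelial captures would be extraordinary after ordinary singlet gating. Atherosclerosis can push endothelium towards a mesenchymal state, but I would expect that in a subset, and Myh11 marks mature muscle. Near-universal positivity fits carryover better. The one passing cell may simply have missed detection.

My reading is that you have about 45 candidate endothelial cells, roughly three quarters of the captures, and that most are usable. Check this by comparing their Myh11 Ct values with those of the eight presumed muscle cells. I expect the endothelial values to fall five or more cycles later. Reset the exclusion to remove only cells approaching the muscle level, and treat weak signals from genes shared with muscle, including Vcam1, cautiously. I am confident that a yield of one is misleading, and moderately confident that the final count will be around forty, though carryover remains an inference until you see those values.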